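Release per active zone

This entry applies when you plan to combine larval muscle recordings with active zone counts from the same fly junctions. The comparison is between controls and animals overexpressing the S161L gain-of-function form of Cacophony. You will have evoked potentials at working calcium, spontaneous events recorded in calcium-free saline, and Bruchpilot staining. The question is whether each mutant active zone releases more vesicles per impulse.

1. Overlay the genotypes' mini histograms. Calcium-free saline removes giant events, but mutant minis can stay enlarged, possibly because they contain several vesicles. Dividing by their mean could then hide increased release per zone. If the distributions match, use the ordinary ratio.
2. If minis are enlarged, stimulate a few preparations per genotype in 0.14 mM calcium without tetrodotoxin. Use 0.1 mM if multiquantal responses persist, because when most stimuli fail, successes are mostly single quanta. This check is workable but not a proven improvement.
3. Read quantal size, q, from the first amplitude peak above the failures. If it is unclear, titrate to about 80% failures and gather about 100 successes.
4. Choose the divisor, since its error carries into the final result. Try q if it is normal and below the mean mini. Keep the mean mini if the two agree.
5. Correct the working-calcium response for nonlinear summation, then divide by that divisor and by the active zone count. If no peak resolved, report amplitudes and failure rates instead of vesicles per zone.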